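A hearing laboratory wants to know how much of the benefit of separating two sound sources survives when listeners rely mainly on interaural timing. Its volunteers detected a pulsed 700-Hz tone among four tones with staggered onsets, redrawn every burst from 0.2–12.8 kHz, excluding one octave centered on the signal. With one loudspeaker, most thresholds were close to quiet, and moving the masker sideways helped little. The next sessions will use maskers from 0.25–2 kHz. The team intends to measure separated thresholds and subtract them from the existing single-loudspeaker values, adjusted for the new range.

Write each listener's threshold as T = Q + M, where Q is the quiet threshold and M is masking in decibels. Spatial release is then

R = T(co-located) − T(separated) = M(co-located) − M(separated).

Because separated masking cannot fall much below zero, co-located masking caps R. The answer therefore depends on how the new range changes that baseline.

One contribution is energy. Drawing N equal-level tones log-uniformly over W available octaves gives N/W tones per octave. Excluding the protected band, W falls from 5 to 2, so nearby energy rises by 10 log10(5/2), or 4 dB.

The larger contribution is failure to distinguish signal from masker. A repeating tone usually stands out among widely scattered tones, but this advantage largely disappears when they occupy about three octaves around it. Expect M to rise by roughly 20 dB, reaching on-frequency levels despite the unchanged gap. An old baseline adjusted by 4 dB could thus understate release by around 15 dB.

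This leads to the following procedure.

1. Measure Q and subtract it from every threshold. Listeners near quiet can worsen most, while heavily masked listeners may barely move, so individual differences should shrink.
2. Estimate the new co-located threshold using a reference masker with identical count, level and timing, drawn within a third of an octave of 700 Hz. Until then, raise staircase starts and limits to allow for 20 dB more masking.
3. Interleave both ranges in the same people. Add ten broadband tones, matching the narrow range's two per octave, to distinguish density from bandwidth.
4. Measure both loudspeaker arrangements and calculate R within each range.
5. Inspect individuals for floor effects. A few decibels of broadband release can become tens with the narrow masker, although strong masking does not guarantee release.

The 20 dB allowance rests on limited evidence and its mechanism is unsettled, so replace it with the interleaved measurements.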